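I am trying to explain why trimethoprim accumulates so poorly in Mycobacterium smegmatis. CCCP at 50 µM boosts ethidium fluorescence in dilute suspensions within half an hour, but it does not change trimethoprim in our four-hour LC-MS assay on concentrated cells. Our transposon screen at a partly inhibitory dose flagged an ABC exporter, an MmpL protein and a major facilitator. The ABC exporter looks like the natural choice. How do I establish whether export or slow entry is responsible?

Keep all three candidates. A CCCP dose that raises ethidium can leave a drug unchanged even when a proton-driven family is involved. Substrates may differ in sensitivity to the gradient, or dense cells and long incubations may weaken CCCP. The evidence is limited and the cause unsettled. Repeat both assays under matched conditions, but record any null only as "no detectable CCCP effect".

1. Build inducible CRISPR interference strains for each hit, and confirm that knockdown sensitizes them to trimethoprim. Include a non-targeting guide and knockdowns of related transporters that were not hits.
2. Grow cultures with and without inducer for 18–24 hours. Then fix half of each for one hour in paraformaldehyde, at 4% for LC-MS or 2% for ethidium. This halts active transport while retaining gross envelope defects.
3. Verify that CCCP raises ethidium only in live cells, and that a known wall defect raises it in live and fixed cells.
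4. Incubate with 20 µM trimethoprim for four hours, give two cold washes, and run LC-MS. Normalize signals to an internal standard and calculate A = pellet signal / (initial medium signal × optical density).
5. Make the central comparison across biological replicates. Calculate R = A(depleted) / A(undepleted) separately for live and fixed cells, since fixation shifts the baseline. R above one only in live cells suggests efflux. R above one in both suggests a permeability defect, possibly with efflux too.
6. Check calcein AM accumulation, which should stay unchanged for a selective pump.
7. Add back a guide-resistant gene with its operon partner, and compare a predicted transport-inactive mutant expressed at a similar level. If only the active protein lowers trimethoprim, the effect requires its activity. Measure accumulation, because inactive protein can partly rescue growth.

Agreement supports efflux without proving direct transport. Redundant pumps can hide a single knockdown's effect, and the fixed comparison is unreliable if its controls fail or if drug uptake or breakdown requires metabolism.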